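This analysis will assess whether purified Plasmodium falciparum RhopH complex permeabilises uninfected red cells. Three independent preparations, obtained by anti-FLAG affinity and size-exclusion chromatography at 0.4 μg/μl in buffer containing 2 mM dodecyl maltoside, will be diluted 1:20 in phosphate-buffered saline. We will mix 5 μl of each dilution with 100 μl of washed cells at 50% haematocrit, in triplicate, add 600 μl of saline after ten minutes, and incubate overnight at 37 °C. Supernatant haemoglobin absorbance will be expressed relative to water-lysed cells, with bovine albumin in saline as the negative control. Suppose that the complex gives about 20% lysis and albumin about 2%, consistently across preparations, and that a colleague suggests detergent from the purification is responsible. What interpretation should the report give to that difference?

The RhopH sample contains dodecyl maltoside and the albumin control does not, so any detergent lysis would not cancel in the comparison. Its importance depends on the dose. The 1:20 dilution reduces 2 mM to 100 μM, already below the critical micelle concentration of roughly 170 μM. Mixing 5 μl with the cells gives about 5 μM overall, or 9 μM in the extracellular fluid, and the overnight concentration is about 0.7 μM.

Because detergent partitions into membranes, the ratio to lipid also matters. Each tube receives 0.5 nmol of detergent, while 50 μl of packed cells supplies roughly 300 to 400 nmol of membrane lipid. Even complete uptake would give only one detergent molecule per 600 to 800 lipids, whereas lysis generally needs something of the order of one per ten. Brief exposure to the unmixed drop is also unlikely to matter, since it holds too little detergent to lyse a fifth of the cells.

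The stock could contain more detergent than its nominal concentration, because protein can carry bound detergent through chromatography. However, 0.1 μg of complex is roughly 0.3 pmol, so even several hundred bound molecules per complex would add only about 0.1 nmol. Even tenfold enrichment in a spin concentrator, if one were used, would leave the dose well short. Spontaneous overnight lysis and handling damage are shared by both arms and are covered by the 2% background.

The report should attribute the excess of about 18 percentage points to the purified RhopH preparation permeabilising uninfected red cells enough to release haemoglobin under these conditions. Detergent carryover is far too small to be a credible explanation, and the calculation should be stated. An identically diluted buffer blank would document this cheaply and should lie near 2%.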